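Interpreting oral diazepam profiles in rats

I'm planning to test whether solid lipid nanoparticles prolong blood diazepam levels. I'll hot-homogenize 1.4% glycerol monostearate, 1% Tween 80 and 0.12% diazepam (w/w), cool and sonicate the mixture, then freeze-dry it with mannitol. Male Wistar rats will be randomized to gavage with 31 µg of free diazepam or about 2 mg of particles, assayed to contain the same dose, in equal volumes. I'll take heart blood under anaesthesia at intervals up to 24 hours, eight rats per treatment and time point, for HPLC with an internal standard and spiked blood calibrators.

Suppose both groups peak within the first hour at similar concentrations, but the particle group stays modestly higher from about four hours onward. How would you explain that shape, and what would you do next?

I'll start with what is actually swallowed. The recipe puts roughly 0.36 mg of lipid and 0.26 mg of Tween alongside 31 µg of drug, leaving about 1.3 mg of mannitol. That is far too little mannitol to hurry gut transit, or fat to delay gastric emptying appreciably, and any Tween effect on metabolism should be small. Tween does solubilize diazepam, however, and cooling the lipid pushes drug towards the surface, so I expect a readily available fraction.

Could freeze-drying release the rest? Freezing and drying can aggregate particles and reorder the lipid, but mannitol provides some protection, even if it partly crystallizes. To erase sustained release, drying would have to free nearly all the retained drug. It might enlarge the early burst, but complete dumping would make the curves converge, which does not fit a persistently higher tail.

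I also wonder whether the tail is measurable. The dose is only about 0.12 mg/kg, and rats clear diazepam rapidly, so I roughly expect peaks of several ng/mL and late levels below 1 ng/mL. Ordinary UV detection would struggle there, even with an internal standard. Diazepam also sorbs to PVC and silicone, so I would dose from glass through steel. Terminal anaesthesia is brief and shared by both groups, making it an unlikely explanation.

Provided the late values exceed the validated quantification limit, I would read the shape as rapid absorption of surface and solubilized drug, followed by slower absorption of a lipid-associated fraction. That is modest prolongation without peak suppression. Next I would confirm the tail by LC-MS/MS, compare early and late areas under the curve, and add free drug mixed with blank particles to test whether encapsulation matters. Measuring size and release in simulated digestive fluids before and after drying would show where the burst could be reduced.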